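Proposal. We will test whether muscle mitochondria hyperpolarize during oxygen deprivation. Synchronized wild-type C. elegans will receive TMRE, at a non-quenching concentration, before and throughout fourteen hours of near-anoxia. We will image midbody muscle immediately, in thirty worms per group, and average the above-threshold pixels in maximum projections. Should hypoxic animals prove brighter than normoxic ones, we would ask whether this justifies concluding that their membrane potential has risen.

Review. Many readers will suspect dequenching behind any rise in brightness, but the chosen concentration disposes of that.

The weaker link is the assumption that the probe marks the same things before and after a severe stress. Where stress supplies an additional target, the image can brighten with no increase in the property under study. Keeping only the strongest pixels makes matters worse, and adding animals merely makes the wrong answer more precise.

This exposure is of the kind that produces mitochondrial protein aggregates, in wild-type worms too, and TMRE stains them as puncta. They are rare in normoxia, so their contribution would fall almost entirely on the hypoxic side. What the dye binds in them is unknown, as is any dependence on potential. The proposed rise could thus appear even if the mitochondria had depolarized, and would not justify a claim of hyperpolarization.

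Please revise the analysis to leave puncta out of the potential estimate and tally them as a separate outcome. Reserve projections for that count. Measure intensity in unsaturated, background-subtracted slices, ideally outlining mitochondria with a potential-independent marker. Apply one spot detector to both groups, checked in an aggregate reporter strain, and remove its detections after dilation by about one optical resolution width. Give the remaining median per worm against same-day normoxic controls, and state the excluded area. As the size of the bias is unmeasured, show the comparison with and without exclusion. I would accept hyperpolarization only if the rise survives exclusion and FCCP collapses the retained signal.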